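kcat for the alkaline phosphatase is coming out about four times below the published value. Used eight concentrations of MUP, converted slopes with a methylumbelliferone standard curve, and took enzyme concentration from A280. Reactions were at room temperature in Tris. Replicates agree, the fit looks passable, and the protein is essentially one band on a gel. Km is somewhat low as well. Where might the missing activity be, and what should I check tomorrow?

I'd suspect the assay conditions first. Published values often use 37 °C, higher pH, or concentrated Tris or diethanolamine, which accept phosphate and speed turnover. Temperature alone can give about twofold, and lower pH or weaker Tris can reduce both kcat and Km, as you see.

Tomorrow, I'd check these in order:

- Run saturating MUP in your conditions and the paper's exact conditions side by side, setting pH at the working temperature. Confirm that the paper used the same isoenzyme and substrate.
- Check the extinction coefficient and whether kcat is per monomer or dimer, which is another factor of two.
- Make fresh methylumbelliferone standards in the reaction buffer, at the same volume and gain. Its fluorescence depends strongly on pH, so standards in alkaline stop solution make rates at pH 8 look low.
- Preincubate some enzyme for an hour with 1 mM magnesium chloride and 10 to 50 µM zinc chloride. Metal-depleted protein looks normal by A280 and on a gel.

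Keep conversion below 10%, and dilute the enzyme in 0.1 mg/mL BSA to limit losses on plastic. Phosphate contamination is less likely, since it would raise Km.

If the gap survives, assay a fresh commercial enzyme alongside. Normal activity there would point to an inactive fraction in your preparation.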